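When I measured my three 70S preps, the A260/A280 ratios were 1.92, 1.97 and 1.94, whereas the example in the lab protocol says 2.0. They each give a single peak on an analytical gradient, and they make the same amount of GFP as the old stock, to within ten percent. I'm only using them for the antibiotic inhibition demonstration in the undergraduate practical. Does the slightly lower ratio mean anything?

No, it means nothing of consequence, and all three preps are fine to use. Clean 70S ribosomes typically give an A260/A280 of about 1.9 to 2.0, so the protocol's figure is an example rather than a pass mark. Differences this small can come from the blank, the buffer or the spectrophotometer.

Your other checks tell you much more. The single gradient peak shows that the particles are intact, and matching the old stock's GFP yield shows that they work in the very assay the students will run.

Go ahead and snap-freeze them in single-use aliquots, store them at minus 80 °C, and use them at the same concentration as the old stock.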